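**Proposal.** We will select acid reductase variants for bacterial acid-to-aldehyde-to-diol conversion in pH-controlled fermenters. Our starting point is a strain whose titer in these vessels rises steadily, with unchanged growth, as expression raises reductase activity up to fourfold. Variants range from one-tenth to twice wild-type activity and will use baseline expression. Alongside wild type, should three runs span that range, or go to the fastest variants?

**Review.** Acidification by the substrate would be most readers' concern, but pH control covers it.

Picking the top of a range is risky when pushing one stage undermines the next. In subtractive hybridization, for example, prolonged first annealing uses up the DNA strands needed for the second. In pathways like yours, rapid reduction can probably flood cells with aldehyde, which is why a slow variant with ordinary flask titer normally merits a run.

That requires activity to exceed what the cells can handle. Your titer is still climbing at four times baseline, in the fermenter itself and with healthy growth, while your fastest candidate only doubles activity. The whole panel lies on the rising part of the curve. Run the three fastest against wild type, and replicate the best producer.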